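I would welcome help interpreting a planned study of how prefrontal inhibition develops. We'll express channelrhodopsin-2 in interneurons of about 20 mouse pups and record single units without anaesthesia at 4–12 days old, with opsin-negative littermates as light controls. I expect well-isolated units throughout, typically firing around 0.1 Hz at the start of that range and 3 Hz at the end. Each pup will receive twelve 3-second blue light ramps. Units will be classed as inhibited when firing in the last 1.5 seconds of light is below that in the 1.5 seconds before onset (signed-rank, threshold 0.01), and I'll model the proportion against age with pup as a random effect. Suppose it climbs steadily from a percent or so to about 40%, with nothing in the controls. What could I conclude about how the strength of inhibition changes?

The first thing to check is whether your youngest units fire enough to show a decrease. At 0.1 Hz, twelve 1.5-second baselines contain about two spikes in total. A two-sided signed-rank test needs at least eight non-tied trials to reach 0.01, so even complete silencing would go undetected. At 3 Hz you have about 54 spikes, and strong suppression is easy to detect. Constant inhibition could therefore produce your whole curve, and neither the controls nor the random effect would reveal this.

Instead, model light-to-baseline rate ratios from spike counts pooled across units, and add many more trials. The rising proportion shows that older pups have functional inhibition, but you could not conclude that it strengthens with age.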